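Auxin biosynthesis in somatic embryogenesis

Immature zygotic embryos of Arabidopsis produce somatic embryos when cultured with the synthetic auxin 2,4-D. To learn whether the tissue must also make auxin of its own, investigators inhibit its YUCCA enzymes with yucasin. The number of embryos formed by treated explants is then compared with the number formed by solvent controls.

The most important precaution is to culture the explants for one day before they meet yucasin. Immediate exposure can kill every explant, making a partial reduction in embryogenesis look like a complete block. Healthy solvent controls cannot exclude this error.

On day 0, place bent-cotyledon embryos on solid B5 with 2% sucrose and 4.5 µM 2,4-D. On day 1, move all of them to the same medium containing either yucasin or matched solvent (0.1% DMSO). Try 50, 100 and 150 µM, and record survival and growth throughout. On day 14, transfer to half-strength MS with 1% sucrose and no 2,4-D. Count embryos a week later.

The delay costs little, since treatment still begins about five days before new embryo identity is detectable, although auxin made on the first day could contribute to initiation. A zero from directly plated explants of unknown survival is inconclusive and calls for a repeat with preculture.

Evidence for the lethality comes from one laboratory, and its mechanism is unknown. It can be checked by comparing survival after immediate and delayed exposure.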